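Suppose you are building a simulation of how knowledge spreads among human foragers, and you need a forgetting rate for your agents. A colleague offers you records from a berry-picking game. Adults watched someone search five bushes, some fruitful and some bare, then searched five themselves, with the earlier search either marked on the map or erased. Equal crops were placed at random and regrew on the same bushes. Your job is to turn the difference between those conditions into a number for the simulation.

Classify each player before fitting anything. Take the rounds where the demonstration included a bare bush, and mark anyone who repeated all five bushes on at least half of them. Try neighbouring cutoffs too.

Why? Erasing the marks can turn a minority of well-practised adults who understand the rules into exact imitators. They recall every bush, but averaging disguises their wasted searches as memory loss, making all your agents too forgetful.

Compare the imitators' share across conditions, then describe the gap with and without them. If they account for most of it, represent imitation separately in your simulation.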